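Switch on a killer gene overnight in a fly larva's developing wing, allow some recovery, and a stress reporter appears mainly in the survivors. Yet the dying cells respond too, as a shorter pulse with recovery reveals. Advanced death probably depletes the reporter.

Microglia, the brain's immune cells, pose a similar puzzle. When they develop without the actin regulator Arp2/3, some lose much of CD11b, the surface protein used to select them. The reason is unproven, but routine sorting risks discarding the most altered cells. In both cases, the label fades where the change is greatest.

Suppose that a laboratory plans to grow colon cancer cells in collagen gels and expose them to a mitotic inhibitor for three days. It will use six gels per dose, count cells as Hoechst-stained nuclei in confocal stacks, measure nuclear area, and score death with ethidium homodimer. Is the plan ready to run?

Cells here enter the data through the very structure that the treatment disturbs. Whenever recognition depends on something vulnerable, the worst affected can go unrecorded. Hoechst is this experiment's stress reporter or CD11b. If it fades, cells still in the gel will be reported as lost, while the remaining nuclei understate the damage. Fragments counted separately would push the total back up.

There is reason to check. At a high dose, the inhibitor FDI-6 can leave about half of renal carcinoma cells without a Hoechst-visible nucleus, for unknown reasons, and a dead-cell dye may not flag them. Whether this drug does so requires a pilot. Stain live gels for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, adding 5 µg/mL Hoechst for the last eight. Unless nearly every body holds one nucleus at every dose, define cells by their calcein outlines, add the dead ones, and report absent and fragmented nuclei as outcomes.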